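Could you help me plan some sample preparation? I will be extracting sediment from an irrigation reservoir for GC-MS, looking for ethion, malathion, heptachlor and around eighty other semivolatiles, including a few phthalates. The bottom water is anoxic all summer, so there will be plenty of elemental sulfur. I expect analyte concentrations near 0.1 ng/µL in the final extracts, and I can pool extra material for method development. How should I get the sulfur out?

Start with coarse copper granules. EPA Method 3660B warns that copper powder may affect certain pesticides, which sends many people to tetrabutylammonium (TBA) sulfite, but that warning alone is no reason to reject copper. In clean solvent, properly prepared granules leave roughly 80–90% of your three pesticides, even overnight in the refrigerator. Typical semivolatile recovery is about 85–90% with either cleanup, but the worst tenth falls below about 80% with copper and below about 50% with TBA sulfite.

Those figures apply to standards at 1 ng/µL in isooctane. Your extracts will be more dilute and rich in sulfur, so test them as follows, keeping the whole copper procedure because nobody knows which parts matter.

1. Divide pooled extract. Spike three aliquots at your working level before cleanup, leave one unspiked, and prepare a blank. Save some extract untreated.
2. Activate 10–40 mesh copper, at least 99.9% pure, with concentrated hydrochloric acid.
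3. Rinse it three times each with ultrapure water, methanol and dichloromethane.
4. Add about half a teaspoon at a time to the test aliquots until fresh copper stays bright. Treat the blank too, since some phthalate and adipate plasticizers give high blanks with either cleanup.
5. Refrigerate overnight, adding more copper if further discoloration appears.
6. Run the GC-MS with a calibration that allows for matrix, which can enhance the response and conceal a loss.
7. Calculate percent recovery as 100 × (amount in spiked aliquot − amount in unspiked aliquot) ÷ amount added. Examine every analyte, because an occasional compound loses more than half with either treatment.
8. Confirm at m/z 64 and 256 that the sulfur peak has gone.

If the recoveries suit your purpose and the sulfur is gone, keep the granules. If not, run TBA sulfite on the saved extract and choose the better method, weighing the worst analytes as well as the median.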